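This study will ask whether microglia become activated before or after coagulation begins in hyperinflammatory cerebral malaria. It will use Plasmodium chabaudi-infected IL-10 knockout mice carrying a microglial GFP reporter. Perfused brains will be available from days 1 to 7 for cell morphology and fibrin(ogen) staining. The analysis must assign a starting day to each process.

Coagulation will be dated from live recordings, because in this model perfused tissue is indeterminate on day 3, when transient coagula are already circulating. Histology alone could wrongly place microglia first.

From day 1, anaesthetised infected and uninfected mice, prelabelled with Alexa 647 fibrinogen, will undergo thinned-skull two-photon imaging for 15–45 minutes. A blinded observer will count coagula per minute. Onset will be the first day with an excess over uninfected animals. We will compare that date with the first microglial change in the same superficial cortex, and report same-day onsets as unresolved.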